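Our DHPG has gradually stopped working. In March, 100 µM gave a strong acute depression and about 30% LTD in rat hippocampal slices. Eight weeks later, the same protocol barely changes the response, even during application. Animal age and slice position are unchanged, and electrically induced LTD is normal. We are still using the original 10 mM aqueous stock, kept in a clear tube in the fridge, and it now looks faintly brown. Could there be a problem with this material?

Yes, your DHPG has almost certainly oxidised. It is a phenolic compound that degrades in solution, faster with light, air and alkaline pH, and browning is a characteristic sign. Eight weeks in the fridge is much longer than I'd trust an aqueous stock. Losing even the acute depression while electrical LTD remains normal also points to the drug. Discard the tube, since raising the dose would mean applying an unknown concentration along with its breakdown products.

Make a new 10 mM stock in water, checking that the powder is still white or off-white and using the batch molecular weight on the vial. Divide it into single-use aliquots, protect them from light and freeze at −20 °C or below. A 500 µl aliquot makes 50 ml at 100 µM. Aim to use them within a month, or prepare them weekly if consistency is critical. Add the drug to ACSF just before application, because it also deteriorates in warm, oxygenated solution. Keep the powder desiccated as the supplier directs, and let the vial reach room temperature before opening.

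To confirm, run your March protocol with fresh stock on two or three slices. A strong acute depression should appear within minutes, though you'll want to follow washout for an hour to check the LTD. If it is still weak, run dye through the drug line to verify delivery, then order new powder. Buy the same form as before, because RS-DHPG contains only half as much active isomer as S-DHPG.

It is also worth plotting acute depression against stock age for your control recordings since March. The effective dose was probably falling throughout, so a treatment tested later could falsely appear to block LTD. Comparisons with same-day controls are safer, but I'd repeat any important experiments from the period when control responses were fading.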